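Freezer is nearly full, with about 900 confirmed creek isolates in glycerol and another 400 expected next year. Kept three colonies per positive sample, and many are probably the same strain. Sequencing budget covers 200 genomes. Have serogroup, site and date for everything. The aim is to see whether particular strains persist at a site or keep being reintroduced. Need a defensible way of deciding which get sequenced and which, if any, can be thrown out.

I'll sequence one isolate per serogroup per sample, favouring sites with repeated positives, and discard nothing until the first results are back. My 900 isolates represent about 300 samples, and persistence is best tested by spreading genomes across dates.

- About 110 genomes go to serogroups recurring at a site, covering the first, last and evenly spaced dates, with the colony chosen at random.
- Another 20 go to those serogroups at other sites, to see whether a strain is local or widespread.
- I'll use 20 on sibling colonies from ten of those samples, as a rough check on hidden diversity.
- The last 50 wait for next year.

If siblings are nearly always within a few SNPs, I'll keep one per serogroup per sample, plus everything sequenced or unusual. That could free up to 600 slots. If they often differ, I'll screen by rep-PCR before culling, or move the spares into sealed 96-well glycerol plates. Either way, I'll check that each keeper grows before discarding its siblings, and write the rule down first.

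A tight cluster confined to one site over months will support persistence, while changing lineages will suggest reintroduction. A steady upstream source can mimic persistence, though, so next year I should sample sediment and upstream inputs too.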